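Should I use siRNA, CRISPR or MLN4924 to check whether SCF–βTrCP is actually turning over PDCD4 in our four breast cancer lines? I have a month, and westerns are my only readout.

Use siRNA as the main test, with a quick MLN4924 experiment first. The drug inhibits all cullin-RING ligases, so it cannot identify βTrCP by itself. I would skip CRISPR, because knocking out both redundant paralogs in four lines is unrealistic in a month and may leave the cells very sick.

1. In week one, find conditions where PDCD4 is degraded. βTrCP recognizes it after phosphorylation triggered by S6K1, so turnover may be slow in resting cells. Starve overnight or for 24 hours, restore 10 to 20% serum, and collect at 0, 2, 4 and 8 hours. Add 1 µM MLN4924 or DMSO an hour before the serum. Loss of the upper, neddylated CUL1 band confirms that the drug worked.

2. In week two, establish knockdown of BTRC and FBXW11 together, using about 20 nM total siRNA for 48 to 72 hours. Use two independent sets and a nontargeting control. βTrCP antibodies are often unreliable, so confirm that knockdown protects phosphorylated IκBα after 15 to 30 minutes of TNFα at 10 ng/mL.

3. In week three, repeat the serum time course in knockdown cells with 50 µg/mL cycloheximide, which separates degradation from synthesis. Normalize to total protein and then to each condition's own time zero, keeping exposures unsaturated.

4. Use week four to reach three biological replicates, prioritizing the lines with the clearest turnover.

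A longer PDCD4 half-life with both siRNA sets and with MLN4924 is good evidence that SCF–βTrCP is responsible. If only the drug works, suspect incomplete knockdown before another cullin ligase. If PDCD4 falls despite both, try 10 µM MG132 to check for another proteasomal route.

Blot all four lines untreated at the outset, because PDCD4 levels vary widely. A faint band that doesn't recover with MLN4924 may reflect low synthesis, for example through miR-21. For a line that transfects poorly, try electroporation, or use protection by both MLN4924 and 100 nM rapamycin as supporting, though indirect, evidence.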